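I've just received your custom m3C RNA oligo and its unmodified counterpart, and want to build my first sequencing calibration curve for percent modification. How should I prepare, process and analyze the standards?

Mix the two oligos at known ratios and take each mixture through the same library preparation as your samples. I'd use 0, 5, 10, 25, 50, 75 and 100% modified, with three independently prepared mixtures per level.

First check the supplied purity and mass data, since unmodified material in the m3C stock will distort the curve, and confirm that the ends suit your adapters. Spin the tubes down, dissolve to about 100 µM in nuclease-free water and store aliquots at −80 °C. Measure each by A260 using its extinction coefficient, adjust both to 1 µM, and mix in low-binding tubes, pipetting at least 5 µL. Avoid alkali and prolonged heating, which can convert m3C to m3U.

Keep total oligo constant, around 1 pmol per library if your protocol allows. Ideally, work at realistic abundance in background RNA lacking that sequence. Use a read-through enzyme such as ProtoScript II, TGIRT or Induro. Although an M-MuLV derivative, ProtoScript II reads through m3C with frequent misincorporation. Run it in its supplied buffer with 1 mM dNTPs and 10 mM DTT for one hour at 42 °C. Whichever you choose, use identical buffer, dNTPs and incubation for standards and samples. Include UMIs and aim for 5,000 unique molecules per mixture. Running the 0 and 100% standards first will catch problems before you spend the rest.

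Align with settings that tolerate mismatches, deduplicate, and divide non-C calls by all base calls at the site. Count stops and deletions separately. Plot mismatch against known percent modification, using the 0% replicates to define background. Expect the 100% standard to give less than 100% mismatch. The curve may also bend because modified molecules yield fewer full-length cDNAs, so inspect the residuals and use a nonlinear fit if needed. If stops dominate, lengthen the reverse transcription or change enzyme.

Finally, test a separately made mixture, say 35%, and include two or three standards in later batches. The signature depends on sequence and structure, so values for other sites or folded tRNAs will be approximate.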